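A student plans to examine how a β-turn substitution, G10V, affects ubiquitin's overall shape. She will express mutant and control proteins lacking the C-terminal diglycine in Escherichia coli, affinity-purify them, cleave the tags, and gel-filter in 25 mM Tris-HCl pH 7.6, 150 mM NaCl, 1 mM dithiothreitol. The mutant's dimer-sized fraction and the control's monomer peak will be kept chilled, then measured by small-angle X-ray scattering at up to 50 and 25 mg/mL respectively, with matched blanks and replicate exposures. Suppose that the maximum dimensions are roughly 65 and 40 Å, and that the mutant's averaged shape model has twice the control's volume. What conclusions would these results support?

I'll start with the amounts. At about 8.5 kDa per chain, 50 mg/mL is roughly 6 mM chains, or 3 mM dimers, and the control is about 3 mM monomers. Particles in both are therefore around 80 Å apart, close enough for interference to matter. With hydrated volume fractions of roughly 5% and 2.5%, excluded volume could depress the lowest-angle intensity by about 30% and 15%. That tends to shrink apparent sizes, especially the mutant's, so it would not create a doubling. The salt screens most longer-range repulsion.

Could the higher concentration simply drive association? Ubiquitin does self-associate weakly at millimolar concentrations, but a twofold concentration difference cannot take the same equilibrium from mostly monomer to mostly dimer. The control's 40 Å fits a monomer, and the mutant already ran as a dimer when diluted on the column. Concentrating it would only discourage dissociation during storage.

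Could it instead be an unfolded monomer that elutes early? That could increase both length and modeled volume, but 65 Å with twice the volume fits two touching, roughly 30 Å domains very naturally. A Kratky plot and mass estimate from the same data would check this.

I would conclude that the isolated G10V fraction is an elongated dimer under these conditions, while the control is predominantly a compact monomer, supporting mutation-promoted dimerization. Precise dimensions should come from the lower concentrations or extrapolation. The envelope would not establish strand swapping, the interface, the affinity or the dimer's share of the unfractionated protein.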